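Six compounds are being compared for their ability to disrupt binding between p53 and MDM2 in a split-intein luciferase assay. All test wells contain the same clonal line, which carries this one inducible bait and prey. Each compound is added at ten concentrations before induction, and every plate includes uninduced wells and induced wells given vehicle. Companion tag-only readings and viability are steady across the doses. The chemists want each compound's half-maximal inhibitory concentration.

Begin with what produces the light. A well's signal contains a baseline, a contribution from chance encounters between the tags, and a contribution from binding.

When different protein pairs are ranked, chance encounters vary with expression, and background may rise less than proportionally with the product of the tag-only signals. That calls for a background line fitted to many non-interacting pairs. Here every test well contains the same pair, and the tag-only readings stay constant. There is no expression difference to correct, so ordinary plate controls set the scale.

1. Write the signal at concentration c as S(c) = U + A·f(c). Here U is the uninduced baseline, A is the light added by induction, and f(c) is the fraction of that light remaining.

2. Estimate U from the mean of the plate's uninduced wells.

3. Let V be the mean of its induced vehicle wells. Because f(0) = 1, it follows that A = V − U.

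4. Rearrange to obtain the percentage response for each well: R = 100 × (S − U)/(V − U).

5. Fit the replicate responses to the usual four-parameter curve, R = bottom + (top − bottom)/[1 + (c/IC₅₀)^h], where h describes steepness. Any constant light from chance encounters raises the bottom plateau without moving the midpoint.

6. Check that V is well separated from U and that the doses define both plateaus. If inhibition is still slight at the highest dose, report that the IC₅₀ exceeds the tested range.

7. Report each IC₅₀ with its confidence interval, and compare compounds across independent runs. Test active compounds against intact luciferase to exclude direct inhibition of the reporter.

Among compounds that pass these checks, the lowest IC₅₀ identifies the most potent under these assay conditions.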